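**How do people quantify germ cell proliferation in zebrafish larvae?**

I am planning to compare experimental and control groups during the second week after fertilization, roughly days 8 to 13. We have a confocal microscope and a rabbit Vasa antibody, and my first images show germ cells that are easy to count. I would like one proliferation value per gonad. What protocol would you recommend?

**Accepted answer**

Most people would immerse the larvae in EdU and use labeled gut or gonadal soma as a positive control. Unfortunately, most somatic gonad cells can label while multiplying germ cells stay completely blank. The control passes, and you wrongly infer quiescence. The cause may be poor incorporation, though that has not been established.

Use the endogenous marker phospho-histone H3 (pHH3). Two choices make it plentiful enough to be useful: amplify with tyramide, and count signal that fills the nucleus. That prophase pattern is lost if you accept only metaphase and anaphase figures.

Begin by titrating digestion, primary antibody and tyramide time on spare wild types alongside a no-primary control. Keep those settings for all groups.

Fix in 4% paraformaldehyde at 4°C overnight and transfer to −20°C methanol for 16 hours or longer. After rehydration, remove any troublesome pigment with 10–15 minutes in 3% H2O2 and 0.5% KOH. Permeabilize with proteinase K, then block for one hour in PBS containing 2% BSA, 2% goat serum, 0.1% Triton X-100 and 1% DMSO.

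Leave the larvae overnight at 4°C in mouse anti-pHH3 and your Vasa antibody. Reveal pHH3 using an HRP-conjugated secondary followed by fluorescent tyramide, and Vasa using a fluorescent secondary at 1:500. Counterstain with DAPI.

Take optical sections no more than 5 µm apart through each gonad, counting every cell once. Your value is 100 × pHH3-positive germ cells / all germ cells.

Match stages carefully, as this value can rise severalfold between days 8 and 10. It might include G2 cells, so neither convert it into a division rate nor set it against somatic EdU percentages. Back up differences with a cell death stain such as TUNEL and with germ cell counts every other day from day 8 to 14, allowing about two days for counts to diverge.

Labs report mixed results with EdU. Before relying on it, check that it labels your wild-type germ cells while their numbers are increasing.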